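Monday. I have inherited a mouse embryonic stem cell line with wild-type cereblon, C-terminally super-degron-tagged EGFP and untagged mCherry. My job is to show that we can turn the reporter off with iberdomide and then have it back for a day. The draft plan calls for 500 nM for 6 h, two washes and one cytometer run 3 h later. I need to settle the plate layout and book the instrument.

The dose is what I most need to change. I see why 500 nM looks sensible, since mouse cereblon recruits substrates poorly. But after 0.1–1 μM, this reporter climbs at 3 h and sinks again by 6 h, so our single reading could pass for success. Washing a second time won't save it. Retained drug might be responsible, though that is unproven.

I lose little at 10 nM. The half-life should be around half an hour, with a little over a tenth left at 6 h. I'll centre the plate there and add 1, 3 and 30 nM, washing out every dose because the relapse threshold between 10 and 100 nM is unmapped. I also need identically washed vehicle wells and wells left in drug.

I'll book runs before treatment and at 0, 3, 6 and 24 h after washout. Gating on mCherry, I'll use geometric means to get (EGFP − background)/mCherry, divided by vehicle. I'll keep the lowest dose that depletes enough and holds its 3 h level at both later times. I should promise about 70% recovery, no more.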